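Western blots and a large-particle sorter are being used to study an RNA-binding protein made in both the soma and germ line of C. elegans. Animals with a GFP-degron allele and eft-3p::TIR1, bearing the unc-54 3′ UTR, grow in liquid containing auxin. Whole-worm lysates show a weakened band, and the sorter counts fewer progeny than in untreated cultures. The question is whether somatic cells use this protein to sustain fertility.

Start from what the blot adds together. Relative band intensity is sS + gG, where s and g are the original somatic and germline shares, and S and G are the fractions surviving. One band cannot determine both unknowns. Reading it as somatic loss assumes G = 1, but this driver can drive G far lower under auxin. Progeny counts inherit the same ambiguity.

G must therefore be measured by microscopy of worms from those cultures. Locate the mid-gonad plane with an independent germline marker and average roughly three distal regions. Since brightness is background plus protein signal:

G = (sample − untagged)/(undepleted − untagged).

Here, untagged worms carry driver and marker, and undepleted worms carry the tag without TIR1. Determine G for every driver, with and without auxin. Labs disagree about germline depletion and the evidence is narrow, so rely on your own value.

Finally, vary the compartments separately. Reduced fertility with germline-only sun-1p::TIR1 establishes a germline role. Reduced fertility with intestinal ges-1p or sheath lim-7p, with G near 1, establishes somatic action.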